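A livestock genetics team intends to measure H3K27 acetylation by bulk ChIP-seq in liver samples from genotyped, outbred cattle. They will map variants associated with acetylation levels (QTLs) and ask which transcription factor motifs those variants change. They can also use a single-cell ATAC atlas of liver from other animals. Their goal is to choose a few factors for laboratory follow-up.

Liver contains hepatocytes, endothelial cells, immune cells and others, so these bulk peaks combine the regulatory regions of several populations.

**1. Why might one motif test across all peaks be insufficient?**

In the eye-antennal disc of inbred flies, testing accessibility QTLs within each population's characteristic regions uncovers motifs that a pooled test leaves out. Cattle liver differs in species, tissue and breeding structure, and acetylation is a different readout. The fly result gives the team a reason to try both tests, but they must establish any benefit in their own data.

**2. How should they set up the comparison?**

They should run the pooled test first. Then they should derive sets of co-accessible regions from the atlas with cisTopic, binarizing at 0.985, and assign variants by overlap. A starting control pool is 40,000 SNPs picked randomly from across the sets, each with an acetylation association FDR above 0.95.

For every motif and set, they tabulate QTLs and controls by whether the alleles' Cluster-Buster scores differ by more than 3 in absolute value, and apply Fisher's exact test. The essential rule is that both groups come from the set being tested. Hepatocyte regions naturally carry hepatocyte motifs, which liver-wide controls could make look enriched. Multiple-testing correction must span all motifs in all sets, and near-duplicate motifs should be combined into families.

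**3. Which hits deserve laboratory work?**

They should keep a single QTL per peak and repeat both tests under the same cutoff and control pool, with controls still confined to sets. They count the families detected only within sets, then repeat that count for about 100 permutations of peaks among sets. Each peak keeps its QTL and controls, and each set keeps a similar size and QTL count.

If the real count does not stand clearly above the permuted counts, they should choose from the pooled hits and avoid calling the extras cell-type-specific. If it does, they should add the extra candidates to their binding assays.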